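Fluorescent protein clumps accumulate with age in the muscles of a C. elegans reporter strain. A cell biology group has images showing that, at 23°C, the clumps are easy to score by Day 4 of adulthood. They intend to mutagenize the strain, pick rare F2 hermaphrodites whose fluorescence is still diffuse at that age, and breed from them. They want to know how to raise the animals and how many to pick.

Suppose that N animals are picked, a fraction p of them reproduce, and each fertile animal leaves b viable offspring on average. The screen then preserves about N × p candidates through N × p × b offspring. Since good candidates are rare, raising N is expensive, and fertility is the place to gain.

The phenotype appears only after self-sperm are largely gone, so selfing makes p × b very small. Young males raise it by supplying sperm. Stopping there can still sacrifice offspring, because a day of FUdR at the onset of adulthood, followed by withdrawal, can raise the mated yield further. This is an empirical effect with no established mechanism, and it is easy to overlook in a drug used to stop eggs hatching.

The procedure therefore uses both measures.

1. Bleach gravid F1 adults and start the F2 eggs on seeded, drug-free NGM at 23°C.
2. Give 25 µM FUdR from 48 hours after egg preparation.
3. End the exposure at 72 hours by washing onto seeded, drug-free plates.
4. Pick candidates at 144 hours without using sodium azide.
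5. Pool them with unmutagenized Day 1 males of the reporter strain.
6. Pulse and select again in the F2 of that cross, when recessive traits can reappear.
7. Once the population is clearly better than the age-matched parent strain, isolate 8 to 16 worms and rescore their lines on Days 4 and 5.

The evidence is too slight to supply p or b in advance. Measure both beforehand in the parent strain, with and without the pulse and with and without males. To preserve K candidates, pick at least K/p. Check also whether the pulse changes clumping.

Finally, examine young adults for reduced reporter expression, and measure lifespan and self-reproductive span to identify lines whose aging is delayed generally.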